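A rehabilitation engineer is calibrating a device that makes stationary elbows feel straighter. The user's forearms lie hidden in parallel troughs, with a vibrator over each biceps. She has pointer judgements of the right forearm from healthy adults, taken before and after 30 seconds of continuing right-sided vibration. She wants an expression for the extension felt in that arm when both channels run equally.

The parallel troughs matter, because aligned arms appear to be sensed partly through their difference. Let R and L represent each arm's vibration signal, and model the right illusion as I = aR + b(R − L). One channel gives (a + b)R, whereas equal channels give aR. Her calibration therefore overpredicts by bR, typically 2–3°, or around a fifth. She should measure this as one-channel minus two-channel illusion and deduct it. Alternatively, rotating the left trough 90° outward brings b near zero. The mechanism is inferred, so she should verify both arrangements.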